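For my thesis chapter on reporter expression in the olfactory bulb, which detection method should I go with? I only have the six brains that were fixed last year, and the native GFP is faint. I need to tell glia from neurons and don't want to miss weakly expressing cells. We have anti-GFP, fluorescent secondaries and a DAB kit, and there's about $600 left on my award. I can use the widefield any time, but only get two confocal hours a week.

I'd use anti-GFP immunofluorescence with cell identity markers. It should recover much of the faint signal and lets you identify the same cells, which is difficult with DAB. Morphology alone is unreliable in the bulb, where small interneurons and glia look similar.

Start with a few spare sections from one brain:

- Test heat retrieval, since GFP staining in fixed brain can miss astrocytes even when neurons are bright, probably through epitope masking. Before blocking, heat sections in 0.1 M Tris (pH 8.0) with 50 mM glycine at 80 °C for 15 minutes, then cool and rinse. The gain is uncertain in the bulb, so compare with unheated neighbours at identical settings. Use it throughout if more glia are GFP-positive, controls stay blank and your markers survive.
- For free-floating sections, block for an hour in 5% serum with 0.3% Triton. Try anti-GFP at 1:500, 1:1,000 and 1:2,000 for 48 hours at 4 °C, then secondaries at 1:500 for two hours at room temperature.
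- Detect GFP in far red if you have the secondary and filters, since old fixed tissue autofluoresces most in green. Native GFP will still contribute to the green channel, though heating may dim it.
- Spend roughly $400 on one identity antibody from a different host than your anti-GFP, keeping the rest for a secondary. I'd choose Sox9 for astrocytes, if those are the glia you expect, and try to borrow NeuN. Mitral cells and many periglomerular neurons lack NeuN, so a negative cell isn't necessarily glial. Oligodendrocytes and microglia would need Olig2 and Iba1.
- Include a no-primary control and, if you can borrow it, similarly fixed GFP-negative tissue, heated and unheated, to set your detection thresholds.

If the brains have spent the year in fixative and staining stays weak, also test citrate retrieval at pH 6 and 80 °C for 20 to 30 minutes. For granular autofluorescence, try TrueBlack, checking that dim cells survive the treatment.

Use the widefield for optimisation and mapping, and save your confocal hours for z-stacks of systematically sampled fields in each layer, since overlapping cells in the granule layer easily look double-labelled.

Cut each brain into about six series and keep the spares in cryoprotectant at −20 °C. Run DAB on one adjacent pilot section, with the same retrieval, as a sensitivity check. If it reveals clearly more cells, use a DAB series for overall distribution and fluorescence for identity, and note that the weakest cells went unclassified.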